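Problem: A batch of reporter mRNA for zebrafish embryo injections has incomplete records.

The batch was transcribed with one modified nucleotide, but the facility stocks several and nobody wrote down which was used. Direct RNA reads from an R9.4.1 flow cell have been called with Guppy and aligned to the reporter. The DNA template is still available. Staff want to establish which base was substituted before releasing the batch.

Caution: Do not label the batch according to whichever base gains the most mismatches overall. U is already the weakest call in unmodified RNA, and a modification on C can raise errors chiefly at U. A biotinylated cytidine batch could thus pass for a pseudouridine batch, even after a transcript-wide background is removed.

Remedy: Give every site its own baseline, then inspect the sites that depart furthest from it.

1. Transcribe the template several separate times with standard nucleotides. Sequence and process these controls exactly as you did the batch.
2. Tabulate the error rate, mismatches / (matches + mismatches), at each reporter coordinate.
3. Score each coordinate as its batch rate minus its mean control rate. Use the scatter between controls to decide how much coverage is required and how large a score exceeds noise.
4. Order the qualifying coordinates by score. Count reference A, C, G and U within the highest 5% and the lowest 5%.
5. Provisionally accept a base if its share of the highest group clearly exceeds its share of both the lowest group and the reporter as a whole.
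6. Repeat with narrower and wider groups, then with a control in place of the batch. Withhold the assignment if enrichment depends on the cutoff or also appears between controls.

Supporting checks: Look for extra indels, which accompany modified cytidines and pseudouridine. Compare dwell times across five-base windows with the suspected base in the middle, and weigh magnitude over significance. Biotinylated cytidine can lengthen dwell by about half, whereas other base modifications may move it by a tenth or less. Normal-looking raw current does not exclude pseudouridine or N1-methyladenosine.

Limits: The result cannot separate one cytidine modification from another or show which molecules are modified. With 2′-O-methyl nucleotides it may name the wrong base. Evidence across sequences is sparse, so process a documented modified batch alongside.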